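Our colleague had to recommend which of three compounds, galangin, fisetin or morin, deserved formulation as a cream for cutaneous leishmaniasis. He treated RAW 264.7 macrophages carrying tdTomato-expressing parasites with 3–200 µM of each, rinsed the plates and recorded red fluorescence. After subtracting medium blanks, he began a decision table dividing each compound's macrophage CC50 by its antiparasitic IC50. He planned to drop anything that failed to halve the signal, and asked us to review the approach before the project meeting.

A table built from these readings could discard an active compound and misrank the rest. All three candidates are flavonol aglycones, which can raise red background in macrophage cultures at tens of micromolar. Rinsing and subtracting blanks may leave that light in place. It gets scored as parasites, so IC50s become too high or disappear, and every selectivity ratio inherits the error.

The decision should rest on counted amastigotes. He should repeat the experiment with chamber slides infected and treated beside the plates. An untreated time course should set the endpoint, because although 48 hours of treatment is workable, reporter signal may fall after day two of infection.

After fixation and Giemsa staining, he should examine 200–500 macrophages from each culture under oil immersion. The infection index is percent infected × mean amastigotes per infected macrophage. Nonlinear regression of 100 × (1 − treated index/vehicle index) against dose then supplies the IC50 for his table.

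To learn which plate readings remain useful, he needs uninfected macrophages given each dose and then rinsed. Medium alone cannot reveal what cells retain. He should exclude doses where this background exceeds vehicle variation or infected wells get brighter with more compound. Elsewhere, background-corrected readings give inhibition as 100 × (1 − treated signal/vehicle signal). These support an IC50 only if they span 50%, and otherwise should be listed dose by dose. Cutoffs are poorly established across cells and filters, so he must find his own. Any correction using dose-matched cell blanks also needs confirming against counts.

Miltefosine should give matching answers by both readouts, although that vouches only for the reporter.

Finally, he should measure CC50 over the same exposure and recalculate CC50/IC50. A value around 1 or lower suggests that parasite loss may come from damaged host cells, so he should be prepared to recommend none of the three.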